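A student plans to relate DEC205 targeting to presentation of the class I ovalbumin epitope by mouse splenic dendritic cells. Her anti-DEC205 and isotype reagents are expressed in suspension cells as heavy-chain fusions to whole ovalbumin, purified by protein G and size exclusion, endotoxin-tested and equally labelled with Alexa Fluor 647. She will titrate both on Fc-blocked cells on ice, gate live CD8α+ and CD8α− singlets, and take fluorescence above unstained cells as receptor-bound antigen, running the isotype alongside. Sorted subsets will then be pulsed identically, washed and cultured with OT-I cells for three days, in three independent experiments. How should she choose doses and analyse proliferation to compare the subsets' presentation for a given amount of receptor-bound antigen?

Equal pulse concentrations will not give equal loading, because CD8α+ dendritic cells carry much more DEC205 than most CD8α− cells. The comparison therefore requires different doses that produce overlapping amounts of specifically bound antigen. Aggregates, free peptide and endotoxin are unlikely to distort it given the purification and testing, and washing limits further capture as DEC205 rises in culture.

The weak point is treating all fluorescence above unstained cells as receptor-bound. That subtraction removes only autofluorescence. Fc block does not prevent dye-mediated sticking or binding of ovalbumin's glycans to lectins. Such binding may be small, but on cells with little DEC205 it could be much of the signal. The CD8α− subset would then be credited with antigen that never engaged the receptor and could appear inefficient for that reason alone. The equally labelled isotype fusion carries the same cargo and already supplies the appropriate background.

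Proliferation is also several steps removed from presentation. It saturates, and it depends on dendritic cell survival and costimulation, which may differ after sorting. If CD8α+ cells die sooner, as is plausible, a real advantage in processing could be hidden over three days.

She should define specific binding as anti-DEC205 minus isotype mean fluorescence for each subset and concentration, then choose about six threefold dilutions per subset, covering the range where those values overlap. At fixed cell numbers, the fraction of OT-I precursors that divided, calculated from dye dilution, should be plotted against specific binding, using doses at which the isotype elicits little response. The horizontal shift between the rising curves, estimated within each of the three experiments, gives relative efficiency, provided the binding ranges do overlap. A parallel SIINFEKL titration on each sorted subset will show how much of that shift reflects general stimulatory capacity rather than antigen handling.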